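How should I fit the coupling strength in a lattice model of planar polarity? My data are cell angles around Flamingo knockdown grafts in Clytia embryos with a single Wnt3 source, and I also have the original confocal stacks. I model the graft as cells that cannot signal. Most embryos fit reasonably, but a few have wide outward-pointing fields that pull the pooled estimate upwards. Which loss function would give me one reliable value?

Decide which embryos your model describes before choosing a loss. An incompletely integrated graft can behave as an aboral pole regardless of Flamingo. Your model has no such cue, so the fit may absorb it into coupling strength. A robust loss cannot identify that cause.

Reslice the actin channel into side views, provided the embryos were uncompressed. Ask someone blind to angles and residuals to flag protrusions, rosettes and smooth borders surrounded by elongated cells, relative to ungrafted tissue. Do likewise for control grafts, and report flagged fractions. Fit only flush, unflagged grafts, and examine the others separately.

Use θ = atan2(Δy, Δx) from apical centroid to basal body, counting offsets below 1 µm separately as unpolarised. Minimise the mean of 1 − cos(θ − predicted θ), weighting embryos equally, and bootstrap whole embryos. Include the Wnt3 source's position, because it can mask reversal nearby.

Expect aboral reversal with normal oral and lateral neighbours, although evidence for this is sparse. If radial fields persist around well-integrated knockdowns and are absent from controls, keep them and reconsider the model.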